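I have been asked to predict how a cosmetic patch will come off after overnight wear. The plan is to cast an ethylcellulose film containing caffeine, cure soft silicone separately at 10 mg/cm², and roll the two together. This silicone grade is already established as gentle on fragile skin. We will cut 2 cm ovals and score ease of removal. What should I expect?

Skin stripping comes to mind first, but the gentle grade answers that. What catches my eye is that the removal force must pass through a lightly made contact. Things that sit securely at rest can be torn away by the final handling step, as a feeding aphid is swept from its leaf by the liquid nitrogen poured to preserve it.

I might therefore lift only the film and award an excellent score with the silicone still on the skin. That can happen with acrylic matrices. With ethylcellulose I can only suspect it.

The answer for acrylic is to cure the silicone directly on the matrix, probably because liquid anchors better, so I will make that version too. I will dry the film below 1% solvent, raise the marginal 10 mg/cm² to 15–20 to help curing, and try 80 °C for 20 minutes. Then I will check caffeine content, peel both versions from a test surface and look for transferred gel before scoring either.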